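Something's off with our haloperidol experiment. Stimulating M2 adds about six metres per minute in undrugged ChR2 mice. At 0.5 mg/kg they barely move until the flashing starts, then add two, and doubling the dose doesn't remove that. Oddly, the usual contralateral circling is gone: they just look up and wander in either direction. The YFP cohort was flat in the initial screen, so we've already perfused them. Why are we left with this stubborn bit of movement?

My best bet is that the mice see the flashing and it rouses them. Haloperidol-treated animals can still move to a salient stimulus, and looking up and wandering without a side bias sounds like orienting. Your YFP screen doesn't exclude this if it was undrugged, since light that does nothing to an active mouse may get a sedated one moving.

The quickest test is to give your ChR2 mice 0.5 mg/kg and interleave normal trials with trials where light is blocked inside the ferrule junction, keeping the visible glow similar.

- If blocked trials still add two metres per minute, it's an external cue. Cover the junction with black heat-shrink, paint the headcap, run a masking flasher throughout, and check for shutter clicks.
- If movement needs light in the brain, it could be heat or light reaching the retina through tissue. Try matched power at about 590 to 640 nm, which barely activates ChR2, and reduce power or duty cycle if they still move.
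- If only blue light in the brain works, M2 may be driving movement through routes that bypass D2 receptors, such as its brainstem projections.

Mice see red poorly, so before claiming that last one, run fresh YFP or implanted wild-type mice alongside your ChR2 mice under both vehicle and haloperidol, matching light and prior exposure. Compare light-on minus baseline in metres per minute, since low baselines inflate percentages. The M2 effect survives only if drugged ChR2 mice gain reliably more than drugged controls. If both rise and the difference has a wide confidence interval, D2 dependence remains unresolved. Score rotations separately from distance, because haloperidol may already have abolished the specific M2 effect.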